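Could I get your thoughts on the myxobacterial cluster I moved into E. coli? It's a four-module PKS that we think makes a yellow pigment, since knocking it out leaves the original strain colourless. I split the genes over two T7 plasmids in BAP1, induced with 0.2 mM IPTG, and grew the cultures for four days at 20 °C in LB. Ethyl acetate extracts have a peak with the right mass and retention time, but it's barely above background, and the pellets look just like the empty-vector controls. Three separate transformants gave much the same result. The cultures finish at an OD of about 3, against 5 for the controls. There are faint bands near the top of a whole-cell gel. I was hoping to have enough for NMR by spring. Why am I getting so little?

Most likely, little of your PKS is folded and active. Large synthases often aggregate under T7 expression, and the reduced growth fits that burden. Faint whole-cell bands don't establish solubility, so compare soluble and insoluble fractions on a 3 to 8% gel, ideally blotting for C-terminal tags.

If the proteins are insoluble, try 10, 25 and 50 µM IPTG at 16 to 18 °C, with and without GroEL/GroES. If one is missing or truncated, give it its own promoter and ribosome binding site, and consider recoding it.

Precursor supply comes next. BAP1 provides Sfp but makes essentially no methylmalonyl-CoA, so if any AT is predicted to need it, add propionyl-CoA carboxylase and about 10 mM propionate. Check too whether the cluster needs an unusual starter or a separate AT. Buffered TB with glycerol should support production better than LB.

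The pigment may also be degrading, particularly if it is a polyene. Sample daily, protect everything from light, and extract the pellet separately with acetone or methanol. Spiking native extract into a control culture will reveal losses.

For spring, start scaling up the native producer with 2% XAD-16 resin now, aiming for 2 to 5 mg purified. If two rounds of E. coli optimisation fail, Myxococcus xanthus is the more promising host.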